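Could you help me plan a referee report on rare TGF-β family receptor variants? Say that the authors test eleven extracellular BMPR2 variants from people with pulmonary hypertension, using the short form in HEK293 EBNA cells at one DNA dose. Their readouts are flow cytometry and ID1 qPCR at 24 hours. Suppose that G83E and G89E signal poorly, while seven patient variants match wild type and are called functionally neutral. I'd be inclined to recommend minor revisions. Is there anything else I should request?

All seven neutral calls would rest on a protein-production line, tested under one set of conditions. That assay also passes N126S, which abolishes receptor-driven BRE-luciferase signalling in HepG2 and 2H-11 cells. The binding mutants offer no reassurance on this point, as they signal poorly in all three lines. Only N126S is known to split this way, so present the seven as unresolved and request the following work.

1. The authors should keep the short form, which signals without added ligand. Full-length BMPR2 expresses poorly and adds no signal.

2. They should run wild type, empty vector, G83E and G89E, and add N126S. G83E should abolish signalling and G89E reduce it. N126S tests whether their conditions catch what the original assay misses.

3. They should compare EBNA with a disease-relevant line, such as endothelial 2H-11, at three receptor DNA doses. Insist on the same readout, timing and serum in both. Changing cells and assay together would leave them unable to say which one mattered.

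4. For that comparison, they can cotransfect receptor, BRE-luciferase and β-galactosidase plasmids into triplicate wells of 24-well plates, in DMEM with 10% fetal bovine serum. At 48 hours they should begin overnight serum starvation, then read both reporters.

5. They should normalise luciferase to β-galactosidase and present (variant − empty vector)/(wild type − empty vector), using controls from the same host and dose.

6. A variant that passes only in EBNA across the doses should be judged by the endothelial data. If lower doses or matched conditions bring out its defect in EBNA, they should switch to those conditions. A pass in both lines, with defective controls failing, earns the wording "no defect detected under these conditions". "Neutral" goes too far, since a receptor that binds roughly fivefold more weakly can still signal normally.

Recommend major revision. At a minimum, ask for the reporter in endothelial cells, with any variant supported by EBNA data alone listed as unclassified.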